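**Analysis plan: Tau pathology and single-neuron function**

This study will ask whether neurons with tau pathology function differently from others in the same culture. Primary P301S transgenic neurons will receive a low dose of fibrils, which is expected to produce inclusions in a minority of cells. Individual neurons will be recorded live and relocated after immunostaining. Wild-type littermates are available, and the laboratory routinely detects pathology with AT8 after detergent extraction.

A simple positive-versus-negative comparison could understate dysfunction or wrongly attribute neighbours' deficits to nearby inclusion-bearing cells. Extraction can conceal extensive seed-induced staining, and when a fraction f of controls is equally impaired, only (1 − f) of the effect remains. Support for this staining pattern is narrow, its link to dysfunction is correlational, and laboratories' findings conflict. We will therefore verify both staining and function.

**Pilot.** Seeded and unseeded P301S cultures will be fixed in detergent-free 4% paraformaldehyde, then permeabilised and labelled for AT8 and a neuronal marker. If few neurons are negative, we will seed more lightly or briefly. If that fails, unseeded cultures will be the reference, with no claim of cell autonomy.

**Recordings.** Function will be measured in both genotypes, seeded and unseeded.

**Staining decision.** If AT8 separates the pilot conditions, recorded coverslips will follow that protocol, with sisters extracted to confirm insolubility. Otherwise, blinded scorers will assign inclusion status using MC1, pFTAA or extraction, omitting the AT8 thresholds and three-class scheme below.

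**Imaging.** All conditions will share one exposure sensitive to faint somatic and neuritic signal and a lower one for inclusions.

**Thresholds.** Somatic intensity, neuritic intensity and puncta density cutoffs will start at the 95th to 99th percentiles of identically processed unseeded P301S neurons. These values are unvalidated.

**Classes.** Scorers blind to function will distinguish inclusion-bearing cells with dense somatic aggregates, early-pathology cells with only diffuse or punctate signal above baseline, and apparently unaffected cells. The last must remain within baseline in the soma and all traceable processes, including any recorded neurite.

**Analysis.** We will compare classes within coverslips across several thresholds and, following a successful pilot, model function against continuous AT8 burden.

**Essential control.** Negative neighbours will count as unaffected only if they function like unseeded P301S neurons. Any deficit will be reported as compatible with either undetected pathology or network effects.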